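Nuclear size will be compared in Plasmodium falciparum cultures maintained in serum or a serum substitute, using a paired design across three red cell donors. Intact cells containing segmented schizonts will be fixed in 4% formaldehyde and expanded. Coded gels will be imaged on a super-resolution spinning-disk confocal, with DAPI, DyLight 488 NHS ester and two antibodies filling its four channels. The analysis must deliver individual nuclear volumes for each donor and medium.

The conventional workflow applies the ester in protein-free buffer and segments DAPI alone, which can leave crowded nuclei fused. In plain PBS the counterstain accentuates rhoptries and centriolar plaques and offers little boundary contrast. This is a property of the staining, so changing microscopes does not remove it.

All gels will therefore receive 10 µg/mL ester in PBS containing 3% BSA during the 2.5-hour secondary antibody incubation. Albumin must accompany the dye, in addition to any blocking step, for the red cell, parasite and nuclear membranes to stand out. The diluent will be logged for every stack.

Using planes 0.2–0.3 µm apart, we will calculate DAPI minus NHS to sharpen the borders between nuclei, then fit surfaces with one automatic threshold method. A blinded analyst will flag merged or split objects. DNA-based volumes will be divided by the cube of each gel's linear expansion factor.

The benefit has not been quantified. Before the main batch, we will image one divided gel in both diluents to verify that this instrument resolves the rims and that subtraction preserves nuclear interiors.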